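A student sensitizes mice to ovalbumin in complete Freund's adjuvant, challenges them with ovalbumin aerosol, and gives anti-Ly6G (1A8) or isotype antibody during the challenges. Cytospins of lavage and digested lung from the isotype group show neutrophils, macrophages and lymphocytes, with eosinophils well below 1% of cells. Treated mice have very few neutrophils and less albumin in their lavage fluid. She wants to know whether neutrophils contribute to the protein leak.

Question 1. When might a 1A8 effect belong to another granulocyte?

Answer. This can happen in eosinophil-rich, type 2 inflammation, where eosinophils may carry Ly6G and be removed along with neutrophils.

Question 2. Does that describe these lungs?

Answer. It does not. Although ovalbumin often produces eosinophilia, her inflamed controls have almost no eosinophils in either airways or tissue, so there were hardly any to lose.

Question 3. How should she proceed?

Answer. She should make the usual comparison with the isotype group and report that it supports a neutrophil contribution to the leak. An eosinophil depletion group is unnecessary.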